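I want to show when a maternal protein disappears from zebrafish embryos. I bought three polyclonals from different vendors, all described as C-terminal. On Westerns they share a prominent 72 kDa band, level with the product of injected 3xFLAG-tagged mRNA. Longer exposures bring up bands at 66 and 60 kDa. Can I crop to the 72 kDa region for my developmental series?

All three of your antibodies target the C terminus. Their immunogens probably overlap, so they may share a cross-reaction with something plentiful in embryos. The FLAG match cannot settle this, since that acidic tag can reduce mobility more than you would calculate from its size. Your protein could be one of the dim bands you would crop away.

Keep all three candidates and get an N-terminal antibody. Choose a stage rich in the transcript, then compare embryos injected with untagged mRNA, tagged mRNA and vehicle. Probe for the protein itself and use the untagged product to locate it.

Above all, blot equal amounts of wild-type and depleted embryos with all four antibodies, assessing each band in turn. Check that depletion really occurred, because mutants from heterozygous mothers can retain maternal product.

Follow the band that diminishes with every antibody, is detected from both ends and agrees with the untagged position. It might still be 72 kDa, since faintness is no credential either. Until you know, show the whole blot with sizes only.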